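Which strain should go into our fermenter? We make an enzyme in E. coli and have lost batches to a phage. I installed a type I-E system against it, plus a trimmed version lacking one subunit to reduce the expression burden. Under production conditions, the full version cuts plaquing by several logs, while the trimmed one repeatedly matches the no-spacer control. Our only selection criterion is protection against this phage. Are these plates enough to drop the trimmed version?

Yes, drop it and take the full version forward. Plaque assays can mislead when the question is whether a variant has any interference left, because repeated infection cycles probably mask weak activity. That question calls for plasmid transformation. You are choosing solely on phage protection, which your plates measure directly under the relevant conditions. Residual activity against a plasmid would not change your choice. Divide each strain's titre by the no-spacer titre, compare those efficiencies across replicates, and record that the trimmed version gave no detectable protection against this phage.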